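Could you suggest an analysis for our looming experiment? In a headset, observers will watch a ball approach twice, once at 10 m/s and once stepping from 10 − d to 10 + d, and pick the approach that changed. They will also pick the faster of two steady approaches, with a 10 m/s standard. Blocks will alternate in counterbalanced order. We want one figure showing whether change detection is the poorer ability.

Practice is the usual worry when people do two tasks, but your counterbalanced blocks spread it over both.

I'd look instead at how your alternatives differ apart from the event you ask about. People can answer a forced choice with any cue that separates the options, and a threshold quoted for a bigger cue than the one they used understates their ability.

Your changing approach starts slower and ends faster than the steady one, by d each time, so nobody has to see the step. An observer who just tells 12 from 10 m/s could succeed on a step from 8 to 12. Quote its full size and a Weber fraction of 0.20 turns into 0.40, or 0.50 if you divide by the starting speed. Your figure would show a large impairment in someone who has none.

The comparable threshold is the difference between intervals. Fit change accuracy against d, the end speed minus 10, and ordinary accuracy against Δ, the test speed minus 10. Read both at one level, say 75% correct, and use world speeds throughout, without mixing in retinal expansion rates. Estimate d/Δ within observers, with a confidence interval, since only a ratio reliably above 1 suggests a cost beyond scoring. The full step can go in a labelled secondary analysis, but the figure itself should show d/10 beside Δ/10.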